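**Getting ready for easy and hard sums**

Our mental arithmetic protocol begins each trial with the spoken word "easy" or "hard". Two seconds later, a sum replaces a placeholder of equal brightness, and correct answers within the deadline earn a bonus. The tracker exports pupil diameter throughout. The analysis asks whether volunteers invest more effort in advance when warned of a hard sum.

1. Extract blink-corrected data from 700 ms before the sum until 300 ms after, since calculation has barely affected the pupil by then.
2. Check that start against the pooled trace's final rise before comparing difficulties, as the timing is only provisional.
3. Fit diameter = a + b × time to each volunteer's easy and hard averages, since b, the dilation speed, registers preparation early.
4. Test whether b is larger before hard sums. Keep mean diameter against a pre-cue baseline secondary, because late effort may barely have changed it yet.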